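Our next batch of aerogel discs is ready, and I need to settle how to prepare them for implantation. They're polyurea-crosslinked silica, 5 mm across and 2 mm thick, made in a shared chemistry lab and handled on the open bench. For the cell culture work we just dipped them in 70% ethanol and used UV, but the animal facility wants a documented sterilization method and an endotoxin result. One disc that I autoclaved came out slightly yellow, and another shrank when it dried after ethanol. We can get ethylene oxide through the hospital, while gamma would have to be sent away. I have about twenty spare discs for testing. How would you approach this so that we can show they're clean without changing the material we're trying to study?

I'd use ethylene oxide at about 37 °C, which avoids steam and liquid drying. Agree on extended aeration, since aerogels can retain gas, and get the cycle record and biological indicator result.

Of your spares, I'd treat sixteen:

- Compare four with the four untreated discs for dimensions, mass, color, FTIR and nitrogen adsorption.
- Send three for residual ethylene oxide and ethylene chlorohydrin.
- Use three each for sterility and extract cytotoxicity.
- Extract three in endotoxin-free water for an hour at 37 °C for LAL testing, with a spiked disc control if possible, since silica can adsorb endotoxin.

Agree on the endotoxin limit beforehand. Sterilization won't reliably remove it, so failure means cleaner fabrication. If residuals persist, try gamma at 25 kGy and repeat the material checks.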